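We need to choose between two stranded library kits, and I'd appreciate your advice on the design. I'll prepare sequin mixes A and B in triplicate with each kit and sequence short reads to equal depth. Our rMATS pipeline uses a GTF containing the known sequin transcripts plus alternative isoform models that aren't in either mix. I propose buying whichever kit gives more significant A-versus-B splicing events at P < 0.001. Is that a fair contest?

Score the kits on events that exist, because a raw count can reward false calls. rMATS makes candidates from annotated isoforms even when they are absent from the tube. With spike-ins, that can lengthen the significant list by more than half, adding real events alongside nonexistent structures. The latter may draw their signal from reads belonging to expressed isoforms, and your cutoff won't exclude them all.

For each kit, run the same alignments with your current GTF and with one restricted to transcripts present in either mix. Match events by coordinates, then inspect split reads at every defining junction for about 20 significant calls unique to the larger GTF.

Your biggest advantage is knowing the true transcripts. Split every significant event into its two paths, such as exon inclusion and skipping, and accept it only if each path fits at least one sequin actually present. This keeps real extra calls that blanket removal would lose. Tally accepted and rejected events separately for each kit, and buy the one that recovers more accepted events without a worse share of rejected ones.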